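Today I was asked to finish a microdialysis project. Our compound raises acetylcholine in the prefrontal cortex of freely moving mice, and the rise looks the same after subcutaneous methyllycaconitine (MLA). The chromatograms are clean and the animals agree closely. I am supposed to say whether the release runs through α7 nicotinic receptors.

The probe samples the brain, but the antagonist went under the skin. How much reached the receptors? MLA penetrates poorly, and 10 mg/kg may cover only about one in six. Under simple competition, occupying a fraction f raises the agonist concentration needed by 1/(1 − f), or roughly 1.2-fold here. Overlapping curves are therefore plausible whether or not α7 drives the release, and cleaner chromatograms would not help.

What I need most is a blocker with high measured brain occupancy. NS-6740 at 10 mg/kg subcutaneously can approach saturation, giving a shift nearer 50-fold. I'll confirm that it inhibits our compound's α7 currents and check our other targets, especially 5-HT3A. Then I'll pair it with a low effective compound dose, provided it leaves baseline acetylcholine alone and blocks a known α7 agonist.

The MLA estimate rests on little evidence, and injected MLA does work in some labs. I'll therefore compare specific forebrain radioligand binding in separate blocker-treated and vehicle-treated mice at our sampling times. Until then, the mechanism stays open.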